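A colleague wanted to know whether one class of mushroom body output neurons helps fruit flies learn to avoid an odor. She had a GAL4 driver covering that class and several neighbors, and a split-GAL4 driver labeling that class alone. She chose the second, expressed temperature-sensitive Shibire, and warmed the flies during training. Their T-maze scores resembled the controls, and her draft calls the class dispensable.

That conclusion is premature, because neighboring neurons may compensate or the narrow driver may block transmission too weakly. Test the wider driver with the same temperature controls. If learning fails, keep that driver and spare only the candidate class, for example by expressing GAL80 there through LexA. Confirm with a reporter that the other cells retain expression. If learning returns, the class contributes to the circuit despite the split-GAL4 result. This reasoning comes from worm learning, so the sparing experiment must establish whether it applies to these flies.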